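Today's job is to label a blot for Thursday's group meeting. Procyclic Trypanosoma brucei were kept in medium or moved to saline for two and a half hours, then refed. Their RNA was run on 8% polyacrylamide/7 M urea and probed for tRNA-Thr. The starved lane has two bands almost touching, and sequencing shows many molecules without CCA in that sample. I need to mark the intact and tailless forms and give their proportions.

A quick labeling by size would swap the bands and report the intact share as trimmed. In this system, tailless tRNA-Thr migrates more slowly even though it is three nucleotides shorter. I will pencil in the upper band as tailless, then check its end by deacylating the RNA and adding CCA-adding enzyme with CTP and ATP. Restoring the tail should move that band down. If it does, and the band follows the tailless reads through starvation and refeeding, I can report upper / (upper + lower) as the trimmed fraction.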